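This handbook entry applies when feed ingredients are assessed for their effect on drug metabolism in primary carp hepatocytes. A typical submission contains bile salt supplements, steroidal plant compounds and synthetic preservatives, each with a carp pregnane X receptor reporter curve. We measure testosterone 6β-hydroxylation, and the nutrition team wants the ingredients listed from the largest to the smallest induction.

Several of these ingredients are steroids or bile salts, which liver cells routinely process. In zebrafish, such compounds can excel in a reporter yet induce weakly in hepatocytes. Faster clearance is an untested explanation, and carp must be checked directly.

1. Retain modest reporter agonists, because they may give the largest enzyme response.

2. Spread doses around each reporter midpoint, because active concentrations transfer better than plateau heights.

3. Include phenobarbital up to 3 mM as a comparator. Fish lack the constitutive androstane receptor, but in zebrafish it can still give about twice the activity of androstanol, a stronger reporter agonist.

4. Begin with 48-hour exposures and include vehicle and viability controls, since cell damage can conceal induction.

5. Fit Hill curves and order ingredients by hepatocyte maximum. List half-maximal concentrations separately, since potency answers a different question.

6. Assay the medium for parent compound when a strong agonist underperforms, because this can reveal depletion.

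7. Check a second substrate, such as flurbiprofen, because rankings depend on the reaction measured.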